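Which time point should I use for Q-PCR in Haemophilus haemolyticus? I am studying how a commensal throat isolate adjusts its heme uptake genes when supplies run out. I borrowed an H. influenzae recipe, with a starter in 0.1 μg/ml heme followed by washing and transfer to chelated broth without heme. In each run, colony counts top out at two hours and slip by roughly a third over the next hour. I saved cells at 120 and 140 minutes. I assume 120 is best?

Best answer: I would trust neither yet. In starvation-sensitive H. influenzae, cultures can grow normally right up to harvest and still give RNA too variable to quantify. A mild fall afterwards may be the only warning on the plates, probably because internal heme gets scarce well before cells die. Picking the top of the curve does not avoid that.

Your organism also needs heme, so the concern is reasonable, although I am extrapolating across species. You can test it this way.

1. Prepare independent starters at several heme levels, including your current one and 2 μg/ml. The latter suits sensitive H. influenzae and is only a first guess for yours.
2. Starve them as before, counting every 30 minutes for three hours.
3. Check that replicates give similar amounts of total RNA and target mRNA at both harvests, including 120 minutes.
4. Verify that uptake transcripts go up with starvation and down when iron and heme return, while a control transcript stays level.

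Collect fresh samples using the leanest starter that passes these checks without losing viability.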